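A treatment that interferes with the production of a signal will seem to change the process being reported. Yeast researchers, for instance, measure recycling of the endoplasmic reticulum by the cleavage of a fluorescent tag. DTT induces recycling but probably suppresses cleavage, and can look weaker than starvation when it is stronger. Counting cargo-filled vesicles avoids the need for cleavage.

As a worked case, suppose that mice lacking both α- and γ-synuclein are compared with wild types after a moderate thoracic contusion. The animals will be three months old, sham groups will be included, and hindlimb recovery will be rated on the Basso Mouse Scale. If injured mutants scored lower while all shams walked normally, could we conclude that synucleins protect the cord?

Once again the comparison assumes that both groups convert an underlying state into a signal equally well, and a group that converts poorly will be underrated. Surviving circuitry matches recycling, stepping matches the freed tag, and dopamine release, which synucleins regulate, matches cleavage. We might therefore infer extra damage where there is none. Shams cannot reveal a weakness that matters only after injury.

Mice lacking α-synuclein alone can score about two points under controls after contusion, with better axon sparing and normal activity, probably owing to insufficient dopamine drive. Whether double mutants behave similarly has to be checked.

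Supply the stimulus downstream of release. Pilot the D1/D5 agonist SKF-81297 between 0.1 and 2 mg/kg intraperitoneally, starting near 1 mg/kg. On days 7 and 14, rate both genotypes before injection and 15 minutes afterwards. Reversible improvement peculiar to mutants, at unchanged activity, would suggest that their circuits survive. Withhold any verdict on protection until axons and neurons have been counted.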